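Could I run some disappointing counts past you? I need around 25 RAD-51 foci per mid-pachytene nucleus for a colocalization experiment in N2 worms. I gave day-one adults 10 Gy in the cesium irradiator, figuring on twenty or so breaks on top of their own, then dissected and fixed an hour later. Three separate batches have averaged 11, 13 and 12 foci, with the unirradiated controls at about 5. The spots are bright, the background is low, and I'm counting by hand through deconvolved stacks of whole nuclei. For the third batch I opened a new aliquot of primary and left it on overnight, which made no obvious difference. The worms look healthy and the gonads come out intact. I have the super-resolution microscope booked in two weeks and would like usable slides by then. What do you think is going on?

Your dose is most likely too low. The staining sounds fine: at one hour, induced foci can number only a third of the predicted breaks. You're gaining about 7 foci per 10 Gy, so reaching 25 should take roughly 30 Gy. Yields differ between labs, so check with a pilot.

1. This week, try 20, 30 and 40 Gy, fixing at one hour, since counts may not rise linearly.
2. Fix some at two and four hours too. Higher counts would mean RAD-51 was still loading at one hour.
3. If counts stay low, ask the facility to check the decay correction and dose at your sample position, then try 50 to 60 Gy. Around 60 Gy, foci can lose their normal bias toward chromosome arms, so compare positions with your controls.

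Use the lowest dose giving about 25 separable foci, and prepare the real slides next week. Include a lower dose as backup, because crowding increases chance colocalization.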